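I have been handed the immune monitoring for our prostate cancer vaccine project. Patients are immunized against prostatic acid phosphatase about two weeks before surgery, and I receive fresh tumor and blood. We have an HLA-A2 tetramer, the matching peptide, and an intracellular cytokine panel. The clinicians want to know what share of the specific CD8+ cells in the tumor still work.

My first instinct is to divide IFN-γ producers by tetramer binders, but that assumes the tetramer finds them all. This is a self protein, so receptor affinity may be modest, and receptor density may drop inside the tumor. Such cells could shed tetramer yet respond feebly to hours of plentiful peptide. I could report over 100% function for a damaged population.

I will split both tissues instead. One portion gets tetramer without stimulation. The other gets 1 µg/mL peptide for five hours, with brefeldin A after hour one. My gates must retain CD3-low and CD8-low responders.

After background subtraction, I will calculate tetramer percentage over IFN-γ percentage. If blood sits near one and tumor falls below it, I will suspect missed staining. That expectation rests on narrow mouse evidence, so our patients may differ.

To answer the clinicians, I need tenfold peptide dilutions normalized to each sample's top dose, plus IFN-γ brightness, TNF-α, and CD107a among responders. Blood may itself be impaired, and I will call neither count the total.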